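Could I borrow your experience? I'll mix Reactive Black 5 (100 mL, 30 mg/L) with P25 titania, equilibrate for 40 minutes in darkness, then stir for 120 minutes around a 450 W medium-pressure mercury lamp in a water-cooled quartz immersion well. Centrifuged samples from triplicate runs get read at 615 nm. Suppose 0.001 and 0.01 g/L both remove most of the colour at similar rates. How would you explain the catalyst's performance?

Let's list what changes when the dark period ends. We activate the titania, but we also expose the dye to intense ultraviolet light, including short wavelengths that quartz transmits. The dark step accounts for adsorption only, so direct photolysis remains in both results.

Could it be large enough? We have 3 mg of dye, about 3 µmol. This lamp plausibly delivers roughly 0.1 mol of ultraviolet photons in two hours, so even a quantum yield near 0.0001 could bleach most of it. Meanwhile, we have only 0.1 or 1 mg of titania, which intercepts a limited share of the light. At such low loadings, a tenfold increase should clearly accelerate a catalyst-driven reaction. Catalyst saturation is implausible, since that usually needs around 1 g/L. Similar rates instead point to a large shared background.

We should therefore attribute most of the colour loss to direct photolysis, with no evidence yet that the lower dose is an efficient catalyst. Let's run dye without titania under identical conditions and compare early rate constants. We should expect that blank to fade nearly as fast. To isolate photocatalysis, we can use a borosilicate filter and roughly 0.1–1 g/L titania, with a matching blank.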